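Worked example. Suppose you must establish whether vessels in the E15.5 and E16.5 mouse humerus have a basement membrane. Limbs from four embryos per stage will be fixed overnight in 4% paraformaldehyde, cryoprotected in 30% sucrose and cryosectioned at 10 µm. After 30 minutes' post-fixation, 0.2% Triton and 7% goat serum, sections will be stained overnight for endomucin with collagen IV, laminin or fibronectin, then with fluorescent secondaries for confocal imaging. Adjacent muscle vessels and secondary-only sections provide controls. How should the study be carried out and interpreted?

Cryosection immunofluorescence works best on soft tissue that cuts intact, retains its epitopes and admits antibodies. Adult bone can fail these requirements because it is densely mineralised and usually needs decalcification. The question is whether embryonic bone could likewise hide a basement membrane and give a false negative.

At E15.5 to E16.5, the humerus has only a thin bone collar and early trabeculae, and can be sectioned without decalcification. Cartilage matrix can mask epitopes, but the invading vessels lie mainly in loose, cellular tissue where cartilage has been removed. A 10 µm section exposes their walls directly to an overnight antibody incubation. To create a false absence, masking would have to erase both collagen IV and laminin throughout these exposed walls, which is unlikely.

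Overnight fixation plus post-fixation could also weaken staining. However, the adjacent muscle vessels undergo the same fixation and carry the same target proteins, so a loss severe enough to matter should be evident there. Endomucin independently locates the bone vessels and confirms that they survived sectioning.

The study can therefore proceed as planned. Use a broadly reactive laminin antibody, collect confocal stacks of bone and muscle vessels in the same section at identical settings, and measure the fraction of each endomucin-positive outline bordered by each matrix protein. Score the ossification centre separately from the periosteum at each stage. Continuous collagen IV and laminin indicate a basement membrane, while patchy staining indicates an incomplete one. If both remain at secondary-only levels while muscle vessels stain clearly, the bone vessels can reasonably be read as lacking a conventional basement membrane. Fibronectin is supporting evidence only, since it also occurs in interstitial and bone matrix.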